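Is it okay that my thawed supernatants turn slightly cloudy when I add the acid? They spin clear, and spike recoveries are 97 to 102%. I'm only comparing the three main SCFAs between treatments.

Yes, that's fine. Slight cloudiness on acidification is usually protein and other dissolved material precipitating, which is part of the purpose of that step. Acetate, propionate and butyrate stay in solution, and recoveries of 97 to 102% show that you aren't losing a meaningful amount.

Carry on with the same acid ratio, standing time and spin for every treatment, and transfer the clear liquid without disturbing the pellet. Keep the tubes cold and capped, since the acids are more volatile at low pH. If haze ever reappears in the vials, just spin again before injecting.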